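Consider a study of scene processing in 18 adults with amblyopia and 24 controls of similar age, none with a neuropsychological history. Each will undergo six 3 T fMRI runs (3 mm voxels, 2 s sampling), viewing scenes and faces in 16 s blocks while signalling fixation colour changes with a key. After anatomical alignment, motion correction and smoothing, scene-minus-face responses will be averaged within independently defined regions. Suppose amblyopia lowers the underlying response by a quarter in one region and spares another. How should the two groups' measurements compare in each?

The measured quantity is the difference between scene and face responses within each person. Sixteen-second blocks are long enough for the haemodynamic response to develop and are well sampled every two seconds. Since the BOLD signal is roughly proportional to the underlying response over this range, a reduction should carry through, and independent region definition avoids selecting for it.

Unequal head movement could create a group difference. To mimic a 25% loss, however, it would have to be substantially greater in one group, and either track the blocks or badly blur the regional signal. These are adults of similar age doing an easy task, and amblyopia gives little reason to expect more head movement. After correction, residual motion across six runs should mainly add noise. A serious motion effect would also tend to affect both regions, so it is an unlikely source of a selective deficit.

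Poorer vision or less steady fixation could also weaken the responses. With both eyes open, the fellow eye generally supports good acuity and fixation, and small gaze errors matter little for extended images. The colour task holds attention similarly in both block types, and its scores would reveal any large difference in engagement. Smoothing may dilute regional amplitudes, but it does so similarly in both groups and should largely preserve their ratio.

The amblyopia group should therefore show a scene-minus-face response about three quarters of the control value in the affected region, and about the same value as controls in the spared region. For illustration, a control signal change of 0.8% would become roughly 0.6% in the first and stay near 0.8% in the second. If individuals vary by roughly 30% of the control mean, the standard error of the group difference would be about 9% of that mean, so the reduction should probably be detectable despite overlap between individuals. The group-by-region interaction is the appropriate test of its selectivity.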